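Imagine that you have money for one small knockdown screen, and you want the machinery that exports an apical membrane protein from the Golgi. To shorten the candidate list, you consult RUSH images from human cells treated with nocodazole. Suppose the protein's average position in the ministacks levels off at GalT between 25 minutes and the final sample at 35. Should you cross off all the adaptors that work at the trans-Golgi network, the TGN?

Notice that your whole screen would rest on ten flat minutes. In human ministacks, cargo can level off at the trans-Golgi and reach the TGN afterwards, so you could be discarding the very genes you want. Why does it level off? We aren't sure. Perhaps a cis pool and a TGN pool average to the middle. Perhaps much of the cargo does leave early, and only stragglers go on.

So before ordering anything, follow the protein for a full hour at 37 degrees, on a scale where GM130 is zero and TGN46 is one. Laboratories disagree here, and cell types may too, which means you check your own. Release with cycloheximide, fix at 25, 40, 60 and 90 minutes, and measure what remains in the ER and Golgi. You are asking whether cargo passes GalT while the Golgi is still bright.

And because your shortlist depends on the route, count immunogold-labelled cargo by electron microscopy at 25 and 40 minutes. That can reveal a TGN pool that the average conceals.

If substantial cargo moves on, or if the route stays unresolved, keep the TGN adaptors in your screen.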